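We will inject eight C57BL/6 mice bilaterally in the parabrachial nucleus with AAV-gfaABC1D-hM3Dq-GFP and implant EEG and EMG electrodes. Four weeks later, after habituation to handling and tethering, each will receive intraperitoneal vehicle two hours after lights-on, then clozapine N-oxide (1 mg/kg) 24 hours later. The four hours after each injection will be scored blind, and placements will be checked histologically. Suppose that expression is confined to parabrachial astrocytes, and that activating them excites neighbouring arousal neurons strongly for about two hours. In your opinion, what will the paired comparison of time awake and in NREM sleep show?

The comparison changes two things besides astrocyte activity: the second injection contains clozapine N-oxide, and it always comes a day later. Some clozapine N-oxide is converted to clozapine in mice, which acts on histamine, serotonin and muscarinic receptors involved in sleep. Without receptor-free animals, that contribution cannot be subtracted. To explain or conceal the supposed activation, however, it would have to shift waking by many tens of minutes. At 1 mg/kg, its likely effects are modest changes in REM sleep and bout structure, and any sedation would oppose the arousal.

The injection itself wakes a mouse, typically for roughly 15 to 30 minutes, but this happens on both days. Habituation limits the order effect, and so small a sleep loss should be recovered well within 24 hours. Any DMSO used to dissolve the drug should be matched in the vehicle. Tethers, electrodes, GFP and surgical scarring are likewise common to both sessions, and four weeks allows ample recovery.

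Rebound sleep could dilute the effect because scoring lasts twice as long as the activation. To erase it, the mice would have to recover all their lost sleep in the remaining two hours. They would normally sleep through much of that period anyway, leaving little room for extra, and much of the recovery will take the form of deeper NREM sleep.

The paired comparison should therefore show more time awake and less NREM sleep after clozapine N-oxide, with delayed sleep onset. A rough estimate is an extra hour of waking, concentrated in the first two hours and followed by normal sleep or a partial rebound. Hourly bins will show this most clearly. A GFP-only group given the drug would strengthen the attribution to astrocytes, but is unlikely to change the result.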